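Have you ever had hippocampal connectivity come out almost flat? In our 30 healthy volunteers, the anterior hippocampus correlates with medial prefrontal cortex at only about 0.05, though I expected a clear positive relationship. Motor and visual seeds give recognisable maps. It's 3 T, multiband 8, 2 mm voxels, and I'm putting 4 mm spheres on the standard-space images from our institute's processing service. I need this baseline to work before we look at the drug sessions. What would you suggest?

My best bet is low signal in the seed. Multiband 8 at 2 mm is noisy deep in the brain, both regions are prone to dropout, and a 4 mm sphere averages few voxels. Motor and visual seeds can look fine regardless.

Overlay the spheres on individual mean functional images and temporal SNR maps, which will separate noise from dropout or misplacement. Then use each person's anterior hippocampal segmentation, excluding dropout voxels, with a larger ventromedial prefrontal parcel. Smooth by 4 to 6 mm for maps, if that hasn't been done. Expect modest correlations, perhaps 0.1 to 0.3.

Next, ask the service exactly what those images have been through. They may have had no denoising, in which case regress motion, white matter and CSF and filter to about 0.01 to 0.1 Hz. If they're described as filtered, check that power really drops above the upper cutoff, since a listed step may not have run. Alternatively, global signal regression or cleaning twice may have lowered the correlation. Confirm distortion correction and the template version too.

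A posterior cingulate seed is a quick discriminator. If it finds medial prefrontal cortex but misses hippocampus, the problem is probably hippocampal signal. If it misses both, suspect denoising or frontal dropout.

Failing that, run five raw datasets through fMRIPrep, denoise and compare. Test whether 0.05 is consistently above zero, since it may be small but real, and freeze the pipeline before opening the drug sessions.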